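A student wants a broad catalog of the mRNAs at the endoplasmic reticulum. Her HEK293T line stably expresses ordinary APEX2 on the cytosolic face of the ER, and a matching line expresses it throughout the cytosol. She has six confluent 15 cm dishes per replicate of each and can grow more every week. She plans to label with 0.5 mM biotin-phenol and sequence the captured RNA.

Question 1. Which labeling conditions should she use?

She should keep 0.5 mM biotin-phenol, with a 10-second peroxide pulse. That dose becomes a handicap when material is scarce, because it recovers relatively little RNA per cell. The remedy then is 5 mM biotin-aniline, since 5 mM biotin-phenol adds off-target RNA. Her cells are plentiful, however, and her aim is breadth. At the ER, her planned conditions should be just as specific and may cover slightly more transcripts.

Question 2. How should she carry out the labeling and check it?

She incubates both lines with the probe in medium for 30 minutes at 37°C and adds 1 mM hydrogen peroxide for 10 seconds. She stops the reaction with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. She immediately extracts RNA, treats it with DNase, saves an input portion and captures the rest on streptavidin.

She then runs RT-qPCR on equal cDNA fractions and calculates percent recovery as 100 × k × 2^(Ct_input − Ct_enriched). Here k is the input RNA mass reverse transcribed, divided by the mass used for pulldown, divided by the fraction of eluate reverse transcribed. Recovery of a secretory-pathway mRNA gives her yield. Dividing it by the recovery of nuclear XIST gives her specificity.

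Question 3. How should she decide which transcripts belong in the catalog?

The ER surface is open to the cytosol, so passing RNAs get tagged too. A no-peroxide control cannot distinguish them from residents. She should therefore sequence the identically labeled cytosolic line and calculate enrichment against it. She sets the cutoff by ROC analysis, using known ER-associated mRNAs as positives and known non-secretory mRNAs as negatives. Finally, she confirms new hits by single-molecule FISH.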